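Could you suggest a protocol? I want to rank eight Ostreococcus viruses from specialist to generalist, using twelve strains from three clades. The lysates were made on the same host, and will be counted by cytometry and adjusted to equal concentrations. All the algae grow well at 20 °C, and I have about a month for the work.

Unequal particle concentrations would be most people's concern, but your adjustment takes care of that.

Think instead about building a ranking from yes-or-no scores. Where the method helps decide which interactions are visible, its misses needn't fall evenly, so even the order can change. A virus with many marginal hosts could look like your narrowest specialist if you scored only culture collapse.

Ostreococcus host range differs between assay formats. The usual mismatch is clearing in soft agarose without lysis in liquid, though the opposite occurs, and the cause remains open. There is no correction factor, so test all 96 pairs in both, using common starters and growth conditions.

For lawns, use 0.15% agarose and duplicate 3 µl spots, graded on day seven as strong, small or turbid, or absent. For liquid, use about 10^6 cells and 10^7 particles per ml, and inspect the whole fifteen-day fluorescence curve against controls. Recheck conflicts by dilution, and publish one ranking for each format.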